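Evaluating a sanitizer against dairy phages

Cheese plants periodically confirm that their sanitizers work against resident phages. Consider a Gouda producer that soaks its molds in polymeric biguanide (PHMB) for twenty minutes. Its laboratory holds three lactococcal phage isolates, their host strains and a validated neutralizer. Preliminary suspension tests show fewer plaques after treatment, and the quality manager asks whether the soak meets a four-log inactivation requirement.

With PHMB, plaque loss must be checked for consistency before it becomes a log reduction. The compound can aggregate undamaged phages, and an aggregate forms just one plaque. In principle, every tenfold increase in aggregate size imitates another log of kill. Neither a single countable plate nor the neutralizer control, in which phage encounters no active sanitizer, exposes the error.

**Exposure.** Challenge each isolate, since tolerance can differ by several logs. Use at least 10⁷ plaque-forming units (PFU) per mL, 1% whey, a water control and several concentrations including the label dose. Perform three independent trials. Transfer 0.1 mL into 4.9 mL of neutralizer before treatment and at 2, 10, 20 and 30 minutes, standardizing mixing and holding.

**Counting.** Plate consecutive decimal dilutions past the first expected to be blank. Calculate PFU/mL for each as plaques × 50 ÷ (mL plated × dilution).

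**The two decisive checks.** First, counts must decline tenfold per step. For equally plated neighbors totaling N plaques, the weaker should carry N/11, with standard deviation 0.29√N. A total of 220 thus predicts 20, give or take about 4. Second, titers must not recover over time by more than the water control fluctuates. Erratic rises and falls are the warning sign.

**Reporting.** When both checks are satisfied, state log₁₀(control titer ÷ treated titer) as a reduction in PFU, since stable aggregates remain possible. When either fails repeatedly, declare inactivation not quantifiable and aggregation suspected, without averaging or selecting plates. Give the highest well-supported titer at or after twenty minutes as minimum survival. A value above 0.01% of the control fails the requirement.

**Confirmation.** The evidence for aggregation is sparse, and no dispersal procedure is validated. Before attributing kill, compare treated and untreated phage by electron microscopy. Whole, clustered particles point to aggregation, whereas empty heads and detached tails demonstrate damage. Unchanged protein gels cannot decide the matter.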